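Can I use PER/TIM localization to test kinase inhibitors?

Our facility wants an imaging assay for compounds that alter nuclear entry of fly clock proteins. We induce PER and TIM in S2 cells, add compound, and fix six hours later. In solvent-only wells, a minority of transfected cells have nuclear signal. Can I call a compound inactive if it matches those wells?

You could end up discarding active compounds. PER rides in with TIM, which needs importin α1, and some S2 sublines apparently have so little that transport may mask changes in regulation. Evidence for this is limited, so test your own cells before screening.

Blot for importin α1, then compare PER and TIM plus empty vector with PER and TIM plus constitutive, full-length importin α1. About two days after transfection, induce at 37°C for 30 minutes and sample at 0, 1, 2, 3, 4, 6 and 8 hours. Score at least 100 cells per condition blind, distinguishing nuclear from uniform signal.

If importin makes entry earlier or more complete, include a fixed amount in the assay. Test compounds without it too, because oversupply might hide weak effects. A TIM nuclear localization signal mutant provides a no-entry control. Compare onset and plateau, as a single six-hour reading can miss a shift in timing.

Importin supply does not appear to limit period in flies, so confirm hits in pacemaker neurons before calling them clock modifiers.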